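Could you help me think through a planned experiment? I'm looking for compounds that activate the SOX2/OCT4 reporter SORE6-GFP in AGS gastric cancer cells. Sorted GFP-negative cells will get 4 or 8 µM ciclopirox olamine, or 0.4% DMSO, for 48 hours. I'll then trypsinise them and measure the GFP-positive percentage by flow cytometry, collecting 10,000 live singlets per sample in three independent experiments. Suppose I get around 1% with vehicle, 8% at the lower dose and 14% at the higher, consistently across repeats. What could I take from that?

My first question is whether the green signal could come from the drug. To push 14% of cells over the gate, ciclopirox would need to absorb appreciably at 488 nm and emit in the GFP band. It is a small hydroxypyridone that absorbs in the ultraviolet, around 300 nm, and its coloured iron complex is not a plausible green fluorophore. At 4 to 8 µM, I can dismiss that explanation.

Next I wonder whether it could merely enrich the few positive cells left after sorting. Going from 1% to 14% would require about a sixteenfold relative advantage in 48 hours. With only about two doublings available, even complete arrest of the negative cells would give roughly fourfold, so this would also need extensive selective killing. That seems unlikely, and it would be obvious from the cell yield.

Ciclopirox does chelate iron and slow the cell cycle, which can enlarge cells and raise their background fluorescence. A shift of roughly twofold could matter if the gate sits tight against the negative peak. It would appear as the whole population creeping upward along with scatter, however, and would not produce clearly bright cells. I can check that in the same flow files, and I would expect it to contribute rather than account for the whole response.

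I would take a consistent 1%, 8% and 14% as good evidence that ciclopirox activates the reporter in a dose-dependent way in a subset of previously negative AGS cells, making it a hit worth pursuing. That is a claim about the reporter, and it does not yet establish SOX2/OCT4 dependence or stemness. My next step would be to treat cells carrying the matched minimal-promoter construct without SORE6 sites, which also covers background fluorescence, and then test whether SOX2 or OCT4 knockdown removes the response.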